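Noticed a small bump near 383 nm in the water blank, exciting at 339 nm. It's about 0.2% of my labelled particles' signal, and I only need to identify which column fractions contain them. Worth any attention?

No, you can carry on. That is almost certainly the Raman band of water, which lies about 3400 cm⁻¹ from the excitation and so falls at 383 nm when you excite at 339 nm. It is normal in a clean blank, and at 0.2% of your signal it won't affect which fractions you pick.

Keep the settings fixed, read a blank of your elution buffer and subtract it from each fraction. The Raman contribution is essentially constant across aqueous fractions, so it only adds a small offset. Plot intensity at your strongest emission peak against fraction number and pool the main peak. You would only notice the bump in very dilute tail fractions, where it could resemble a trace of label.

If you ever want to confirm it, excite the blank at 349 nm. A Raman band will move to about 396 nm, whereas a fluorescent contaminant would emit in the same place.

The more useful thing to watch is free label, since it fluoresces too. On a size exclusion column, the particles should come out at or near the void volume, with free dye later. If you see two peaks or a long tail, a quick DLS or turbidity reading will show which fractions really contain particles.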